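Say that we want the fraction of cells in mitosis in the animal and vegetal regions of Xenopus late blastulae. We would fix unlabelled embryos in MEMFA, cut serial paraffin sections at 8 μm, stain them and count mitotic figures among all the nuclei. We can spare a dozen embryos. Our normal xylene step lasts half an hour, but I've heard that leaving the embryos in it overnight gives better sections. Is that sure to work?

It is a reasonable expectation, though not a certainty. The support is bench experience with yolk-rich early Xenopus embryos, and nobody can tell you from that how large your gain will be.

The way your counts arise shows why it is worth pursuing. Suppose a region contains M mitotic cells and I other cells. You can score only those in readable tissue. If a fraction a of the first kind and a fraction b of the second remain readable, then, setting other counting errors aside, the observed mitotic fraction is aM / (aM + bI).

This equals the true value, M / (M + I), when a equals b. Even then, lost tissue leaves fewer cells and a noisier estimate. If damage removes patches that are dividing more or less than the rest, a and b differ, and counting more embryos with the same pattern of damage will not remove the error. You cannot count what is missing, so the remedy is to bring both fractions close to one by cutting intact sections.

That makes intact sections per embryo the quantity by which to choose a clearing time. Keeping xylene brief merely to avoid brittleness could work against you with these embryos. Proceed as follows.

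1. Fix the dozen spare embryos in MEMFA for at least an hour, and hold them in 70% ethanol for 24 hours.
2. Give them an hour in absolute ethanol and then an hour in absolute isopropanol.
3. Clear six for half an hour and six for 12–16 hours in pure xylene at room temperature.
4. Infiltrate all of them with paraffin for an hour at 65°C, embed, and cut at 8 μm.
5. Stain them together and score intact sections without knowing the treatment.

Adopt overnight clearing if it does better and the nuclei stain clearly. Use either time if they tie, shorten the bath if it does worse, and examine dehydration and infiltration if both fail. Then process every experimental embryo on the chosen schedule and make your counts.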